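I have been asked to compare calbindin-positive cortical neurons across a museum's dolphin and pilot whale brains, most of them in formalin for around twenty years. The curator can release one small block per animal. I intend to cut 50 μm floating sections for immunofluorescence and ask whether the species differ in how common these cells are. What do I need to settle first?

I need to know what a weak stain would mean, because I would be tempted to call it a species difference or a ruined specimen. In human brain fixed this long, certain antibodies label poorly after one 72-hour incubation and improve with further rounds. Some calbindin antibodies become usable with two. I cannot assume that for cetaceans, where my antibody may not even recognize the protein, but it justifies a trial on trimmings.

I'll start with one round. Wherever that looks faint or shallow, I'll take three neighboring sections and give them one round, three rounds or no primary. Each round means 72 hours at 4 °C in newly made antibody at its normal dilution, with washing and secondary after the last. Then I'll hold the confocal settings constant and inspect the top and middle of each section.

If neurons emerge more distinctly from the neuropil with three rounds, I'll stain that material that way before counting. If they don't, I'll leave the animal unscored and move on to retrieval or another calbindin antibody.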